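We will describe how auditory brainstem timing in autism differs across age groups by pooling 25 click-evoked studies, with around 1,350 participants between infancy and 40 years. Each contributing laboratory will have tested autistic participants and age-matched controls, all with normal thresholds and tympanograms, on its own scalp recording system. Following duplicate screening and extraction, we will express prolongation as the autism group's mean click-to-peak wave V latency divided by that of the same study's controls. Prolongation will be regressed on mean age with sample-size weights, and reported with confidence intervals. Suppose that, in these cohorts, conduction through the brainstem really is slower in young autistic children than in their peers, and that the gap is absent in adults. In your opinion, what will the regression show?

I'll follow the delay from the click onwards. Sound crosses the earphone tubing, middle ear and cochlea before reaching the brainstem. Normal thresholds and tympanograms make a substantial peripheral difference unlikely, so the groups should enter the brainstem at about the same time. Slower conduction then postpones wave V, and nothing downstream gives that time back. Scalp recording loses amplitude, while filtering and peak conventions shift both groups similarly within a laboratory.

Next comes division, where I wonder how much gets left behind. The denominator includes peripheral time that was never slowed. As a rough illustration, an extra 0.2 ms is 5% of a 4 ms central interval, but 3.6% of a 5.6 ms total latency. An uncorrected 0.9 ms tube delay reduces that to 3.1%. Longer infant latencies dilute it similarly. These offsets change the size modestly, but cannot erase the excess or move an adult ratio away from one.

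Finally, each cohort collapses to its mean age. Broad age ranges will blur the trend, and a straight line may fit poorly if the gap closes early. That limits how well I could date the convergence, but leaves the direction intact.

I therefore expect a negative slope, with ratios above one in young children, plausibly by a few percent, approaching one in adults. Whether its confidence interval excludes zero will depend on the gap's size and the age coverage. I would describe it as an age difference in wave V prolongation, which somewhat understates the percentage slowing within the brainstem.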